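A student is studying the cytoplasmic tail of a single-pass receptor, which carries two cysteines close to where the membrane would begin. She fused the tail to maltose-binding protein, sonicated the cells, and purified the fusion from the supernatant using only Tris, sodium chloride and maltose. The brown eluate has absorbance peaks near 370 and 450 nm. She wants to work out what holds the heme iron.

Begin with the source of the signal. The Soret band comes from electronic transitions in the porphyrin, and the iron's axial ligands alter their energies. Two thiolates on ferric heme split the band into peaks near 370 and 450 nm. One thiolate alone leaves a single peak at about 370–385 nm.

Absorbances add, so at each wavelength A = l(ε₁c₁ + ε₂c₂), where l is path length, and ε and c are the absorptivity and concentration of each form. Anything that converts one form into the other therefore changes the band shape, even if no heme is lost.

Detergent can do this to a solubilized membrane fragment. Such fragments are best purified in Triton X-100 and compared in a second detergent before ligands are counted. This tail, however, was purified in buffer, salt and sugar. There is no detergent effect to test, and the spectrum can be read directly.

She should provisionally assign two thiolates, check that heme and protein coelute on gel filtration, and confirm the ligation by electron paramagnetic resonance.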